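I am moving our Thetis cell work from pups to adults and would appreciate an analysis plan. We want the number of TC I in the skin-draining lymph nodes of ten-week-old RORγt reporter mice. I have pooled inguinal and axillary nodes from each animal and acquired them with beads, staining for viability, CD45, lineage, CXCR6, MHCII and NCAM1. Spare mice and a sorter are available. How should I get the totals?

Leave RORγt out of the gates that define your population. TC I express very little of it, and in two-week-old mesenteric nodes, insisting on reporter signal costs roughly half the cells. Fate mapping with RORγt-Cre recovers few of those. The loss in adult skin-draining nodes is not established, so you need both a direct count and a check of identity.

1. From live CD45+ singlets, remove lineage-positive and CXCR6+ cells.
2. Select MHCII-high cells, using the position of reporter-positive TC I as a guide.
3. Accept all NCAM1+ cells above a fluorescence-minus-one threshold.
4. Multiply those events by beads added over beads acquired, and divide by the proportion of the suspension stained.
5. Only then examine the reporter, using a non-reporter mouse for background. Record both fractions per animal without borrowing a correction factor from pups.
6. Sort and sequence both fractions from your spare mice to check that each is TC I, since other cells might enter this gate in adult nodes.

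Treat the totals as provisional until that check is complete.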